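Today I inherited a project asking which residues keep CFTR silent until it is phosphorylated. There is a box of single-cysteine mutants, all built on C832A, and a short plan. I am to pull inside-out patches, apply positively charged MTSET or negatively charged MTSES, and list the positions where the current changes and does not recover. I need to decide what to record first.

C832A itself comes first, because it could pass that test unaided. I should expect 50 µM MTSES to inhibit it deeply without recovery, so that reagent leaves the screen. MTSET should lift its current two- to threefold regardless of PKA, making even a wash-resistant tripling uninformative. I'll subtract leak, divide post-MTSET current by the ATP baseline, and count only mutants that significantly beat the parent. Before PKA, those may climb something like ten- to twentyfold. Findings elsewhere are mixed, so my first patches will check both background effects here.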